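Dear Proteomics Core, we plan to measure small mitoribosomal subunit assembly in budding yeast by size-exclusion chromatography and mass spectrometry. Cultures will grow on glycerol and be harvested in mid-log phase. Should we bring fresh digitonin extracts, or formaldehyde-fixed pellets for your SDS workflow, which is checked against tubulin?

Glucose repression of mitochondria would be the usual concern, but growth on glycerol avoids it.

What matters is whether the particle outlasts its preparation. A treatment that opens cells can erase fragile features and spare the control. In schistosome larvae, a protease used to admit antibodies often abolishes nerve staining, probably by digesting the targets, while cilia stay bright. Here SDS could leave linked tubulin intact but scatter your subunit, suggesting poor assembly.

Please bring the fresh extracts, kept cold with magnesium. Formaldehyde can preserve cytosolic complexes yet fail for matrix ones: the human small subunit elutes as monomers even after 6% for 30 minutes, probably because it is too sparsely linked. For yeast, that is only a suspicion. If pellets would be easier, split one culture between both routes, and switch only if the fixed subunit's proteins co-elute at a size consistent with the whole particle.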